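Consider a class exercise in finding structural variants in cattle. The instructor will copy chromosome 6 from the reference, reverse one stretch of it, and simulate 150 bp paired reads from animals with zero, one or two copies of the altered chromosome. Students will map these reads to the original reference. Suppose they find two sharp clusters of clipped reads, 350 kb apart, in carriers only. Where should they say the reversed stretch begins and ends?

It begins and ends at the two clusters. In real cattle data, a segment missing from the reference can produce genotype-linked clipping both at its true position and at a distant, intact site, because its reads have no correct place to align. That requires the sample to contain sequence the reference lacks. Here every read comes from the reference itself, with one stretch reversed and nothing added, so the carrier-specific clipping comes from reads crossing the two new junctions. Students should join the clusters and report one 350 kb inversion.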